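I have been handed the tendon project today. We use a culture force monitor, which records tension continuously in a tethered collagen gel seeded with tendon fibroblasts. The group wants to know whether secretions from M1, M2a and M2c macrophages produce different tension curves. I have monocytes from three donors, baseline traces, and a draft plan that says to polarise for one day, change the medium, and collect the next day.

That medium change worries me. M1 cells can release most of their TNF-α, IL-1β and IL-18 early, so I could pour away the very difference I am meant to measure. Yet I cannot just use the first medium, since LPS/IFN-γ affects fibroblast contraction itself. A force transducer solves neither problem.

First, I will harvest at 24 hours, spin the medium and store it at −80°C. I will refeed without agents and harvest again at 48 hours.

Next, I will assay both harvests from every donor for those three cytokines, plus IL-8, MCP-1, TGF-β, IL-12, IL-6 and the polarising cytokines. The evidence for this timing is thin and comes from THP-1 cells, so I need to see it in ours. If the distinguishing factors persist, the draft may do.

If they fade, I will make each subset a recombinant cocktail in fresh medium at its mean first-day concentrations, leaving out the polarising agents. I will also incubate each set of agents without cells for 24 hours to mimic their decay.

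Polymerised gels will receive plain medium, first-day medium, agents alone, cocktail alone, or cocktail plus agents. Serum must match within comparisons. I will try the cocktails at 2.5% and 10%, favouring 2.5% because serum drives contraction and may hide effects.

I will compare tension at 24, 48 and 72 hours, since differences may emerge late. Free-floating companion gels will give percentage compaction as 100 × (1 − area/initial area).

The decisive check is whether cocktail plus agents follows the first-day medium's trace. If it does not, I am probably missing a factor or have an active dose wrong. If it does, I can compare the cocktails alone. Setting agents alone against first-day medium will show whether carryover could explain its activity.

My conclusions will cover only the proteins I added, since cocktails lack vesicles, lipids, unmeasured proteins and two-way signalling.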